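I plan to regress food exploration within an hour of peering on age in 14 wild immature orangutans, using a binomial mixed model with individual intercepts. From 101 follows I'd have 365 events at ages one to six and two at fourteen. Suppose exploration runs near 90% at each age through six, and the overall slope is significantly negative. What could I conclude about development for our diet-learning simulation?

A binomial model with a linear age term fits one straight line to the log odds of exploring, and observations far from the bulk of the ages have the most leverage on its tilt. You have 365 events spread over five years, then an eight-year gap, then two events. Individual intercepts allow for some animals exploring more than others, but they don't fill that gap or remove the leverage.

Could two events really matter against 365? If exploration were already falling between one and six, they might only be extending a trend. But you're supposing about 90% at every one of those ages, so that part of the data gives a slope near zero. The negative slope must then come essentially from the fourteen-year-old end, presumably because one or both events weren't followed by exploration. Those events come from two animals at most, and possibly from one animal on one afternoon. A familiar food or a full stomach could explain them, and the p-value depends on a straight-line assumption you can't check across the gap.

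So I wouldn't conclude that exploration after peering declines with development. What you could say is that it is common and roughly constant from one to six years. It may well fall later, as animals learn their diet, but these data can't establish whether it does, when it starts or how steep it is.

I'd plot the proportions by age with their sample sizes and refit without the two oldest events, expecting the slope to flatten. For the simulation, use a probability of about 0.9 for ages one to six, with uncertainty from that restricted model. Beyond six, run constant, gradually declining and abruptly declining versions as explicit assumptions. If the diet-learning outcome depends on which you choose, you need follows of several animals aged seven to fourteen.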